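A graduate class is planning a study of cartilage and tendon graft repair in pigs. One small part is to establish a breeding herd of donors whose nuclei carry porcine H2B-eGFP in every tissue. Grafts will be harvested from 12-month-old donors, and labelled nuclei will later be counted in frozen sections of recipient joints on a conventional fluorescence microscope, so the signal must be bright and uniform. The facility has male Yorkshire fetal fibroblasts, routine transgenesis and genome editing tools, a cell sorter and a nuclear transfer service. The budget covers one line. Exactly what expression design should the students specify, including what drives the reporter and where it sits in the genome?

We can start with the fibroblast, where almost any strong construct will look good. Sorting the brightest random integrants would favour multicopy arrays, which can silence after nuclear transfer or segregate during breeding. With one line, we want a single defined insertion, and CAG at ROSA26 is the obvious candidate.

But we should follow the protein into the growing pig. Dividing fibroblasts dilute H2B-eGFP and keep making chromatin to hold it. Neurons and other long-lived cells stop dividing, while CAG keeps supplying a stable, tagged histone. The excess must be degraded, displace native H2B or accumulate. That risks slow toxicity which neither culture nor a healthy newborn would reveal, and our animals must breed and reach twelve months. A safe harbour does not itself limit that dose.

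Could we make less and still see it? Chondrocytes and tenocytes also divide rarely, and they concentrate the label in a small nucleus, so moderate synthesis should suffice. The native ROSA26 promoter might be too weak against collagen autofluorescence. ACTB is strongly and broadly transcribed, and an IRES would reduce reporter translation while leaving actin intact. A 2A linker would instead make histone at actin's rate and leave extra residues on actin.

After grafting, continued ACTB transcription should replenish the label in cells that divide. Chromatin binding then retains it through fixation, freezing and washing, so we lose little before counting.

We should specify a single-copy, heterozygous IRES-porcine H2B-eGFP knock-in just after the ACTB stop codon, driven by the endogenous promoter and retaining the native polyadenylation signal. Sequence both ACTB alleles in the clone before nuclear transfer. We can be fairly confident of bright, countable nuclei. Toxicity from CAG is an unproven risk, but one our only line need not carry.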